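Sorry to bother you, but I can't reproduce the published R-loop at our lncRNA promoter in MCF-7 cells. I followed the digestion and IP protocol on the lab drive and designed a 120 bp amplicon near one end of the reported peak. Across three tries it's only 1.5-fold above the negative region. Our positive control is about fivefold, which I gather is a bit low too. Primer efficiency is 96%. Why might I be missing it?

I'd first suspect that your amplicon sits on a different restriction fragment from the R-loop. DRIP pulls down whole fragments, so a cut between your primers and the peak centre can lose the signal, however good the primers are. Map your enzymes' sites across the region, then design two amplicons on the fragment containing the summit, neither spanning a site. You can test these on leftover IP and input DNA.

A weak IP may be contributing. Good positives such as RPL13A typically give a few percent of input or more, and at least tenfold over a negative region. If positive recovery is low, make fresh DNA without vortexing or RNase A, and try another S9.6 aliquot. If the negative is well above about 0.1% of input, check digestion on a gel and add a wash. Include an RNase H-treated sample, since a small signal that disappears can still be real.

Your cells may also transcribe the lncRNA less than theirs did. MCF-7 stocks vary, and oestrogen strongly affects their R-loops, so check expression by RT-qPCR and match the paper's medium, hormone treatment and confluence.

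If it's still missing with good controls, check how they mapped it and ask for their primers. Peaks from R-ChIP or CUT&Tag don't always appear by DRIP.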